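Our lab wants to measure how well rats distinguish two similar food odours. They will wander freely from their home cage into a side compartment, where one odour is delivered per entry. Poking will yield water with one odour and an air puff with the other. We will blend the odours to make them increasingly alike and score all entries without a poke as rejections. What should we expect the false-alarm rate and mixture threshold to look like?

Plot entry durations before introducing puffs, and look for a spike of fleeting, pokeless entries. In mice discriminating tones in the Audiobox, counting such entries yields more false alarms, lower d′ and higher thresholds than omitting them. For rats and odours, that is a risk to check.

If the spike appears, omit all entries up to its position, using one cutoff for both odours. Compare each odour's share of fleeting entries with the pre-puff share, as growth suggests you are deleting genuine rejections. Give filtered and unfiltered thresholds equal standing, and list the omitted shares.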